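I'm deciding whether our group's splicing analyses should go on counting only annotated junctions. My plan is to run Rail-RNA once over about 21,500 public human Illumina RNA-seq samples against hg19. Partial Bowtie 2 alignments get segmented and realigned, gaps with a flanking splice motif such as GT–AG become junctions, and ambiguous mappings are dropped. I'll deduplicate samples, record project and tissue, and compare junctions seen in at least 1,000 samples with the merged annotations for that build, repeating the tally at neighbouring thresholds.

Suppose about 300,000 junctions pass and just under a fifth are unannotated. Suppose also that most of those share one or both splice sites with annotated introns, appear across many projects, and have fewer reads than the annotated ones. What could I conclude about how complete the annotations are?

I picture a nascent transcript as the spliceosome assembles on it. Usually the familiar sites win, but occasionally a nearby acceptor is chosen or an exon is skipped. That product may be translated, or soon destroyed by nonsense-mediated decay. Either way, extraction can catch it, giving just this pattern of shared sites and fewer reads. While cells wait for lysis, stress may shift those choices, but once extracted, the RNA can only break or degrade, and broken RNA rarely imitates a precise splice. Handling might change abundance, but I doubt it explains recurrence across many projects.

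Next I wonder whether the molecule was ever spliced there. Rail-RNA sees the same genome every time, so it could repeat a mistake around a paralogue or repeat in thousands of samples. Recurrence alone cannot exclude that. However, ambiguous mappings are dropped, splice motifs are required, and most of these junctions use known splice sites. Errors would have to explain most of nearly 60,000 junctions to overturn the result, and I expect them to be a minority, concentrated among those sharing neither site.

I would conclude that the annotations miss a substantial amount of reproducible splicing, approaching a fifth of junctions at this threshold, mostly lower-abundance variants of known introns. They cover a much larger share of junction reads, and recurrence does not establish function. I would stop counting only annotated junctions for splicing analyses and add a filtered set of recurrent ones, remembering that this threshold also omits rare, tissue-restricted events.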